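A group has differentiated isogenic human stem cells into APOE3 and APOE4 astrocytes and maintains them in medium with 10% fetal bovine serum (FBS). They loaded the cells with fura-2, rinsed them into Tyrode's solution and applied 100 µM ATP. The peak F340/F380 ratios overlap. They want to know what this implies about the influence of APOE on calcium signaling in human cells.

The rinse into Tyrode's took away the serum these cells grew in. Each recorded peak is therefore the peak in serum, S, plus any change caused by withdrawal, W:

Observed genotype difference = (S4 − S3) + (W4 − W3).

In immortalized astrocytes, S4 is two to three times S3. W4 is near zero, while W3 grows to fill the gap within 2-5 minutes. The brackets cancel, so overlapping peaks cannot establish that S4 equals S3.

To separate the terms, measure them:

1. Obtain S by washing, de-esterifying for 20-30 minutes and recording at 37°C with 10% FBS present, including in the ATP solution.
2. Obtain S + W from sister coverslips moved to saline five minutes before stimulation.
3. Return other withdrawn coverslips to serum for five minutes, which should remove W.

Use background-corrected peak rises above rest from at least three passages, test the genotype-by-medium interaction, and repeat with another serum lot.

The evidence comes from one immortalized pair, so W might be zero in these human cells. Compare both baths, accounting for donor sex, before choosing one.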